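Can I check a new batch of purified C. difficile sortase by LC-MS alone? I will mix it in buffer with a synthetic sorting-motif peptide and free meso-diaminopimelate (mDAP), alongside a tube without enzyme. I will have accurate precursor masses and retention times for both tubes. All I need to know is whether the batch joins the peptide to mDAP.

Yes, precursor mass will answer that. It falls short when a wall stem can have two residue orders with one formula. For example, protein released from intact C. difficile by the CD27L catalytic domain carries a stem lacking L-Ala that weighs the same as an untrimmed tripeptide. Your acceptor is a single free amino acid, so there is no stem to shorten or put in order.

Calculate the mass of your peptide ending at the motif threonine as a free acid, keeping any label on that portion. Add 172.085 Da for mDAP, which already allows for the water lost in forming the bond. Convert this to the expected charge states and extract those ion chromatograms from both runs at your usual tolerance. Extract the starting peptide and the threonine-ending hydrolysis product too, since cleavage alone does not demonstrate joining.

If a peak with the adduct's mass and isotope pattern appears with enzyme and is absent from the control, record that the batch forms the product. You do not need fragmentation for this check.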